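# Keeping adult mouse sinoatrial node cells in shape in culture

Adult mouse sinoatrial node cells cultured in M1018 medium, for example to express a biosensor, shorten and round up by 40 hours in 10 mM butanedione monoxime (BDM), as they do without any drug. With 20 µM (S)-nitro-blebbistatin, they keep both their length and their spindle shape. Ordinary blebbistatin at about 6.5 µM preserves length, with a small loss of spindle-shaped cells.

Results differ between labs. In some hands, BDM reportedly preserves these cells while ordinary blebbistatin at 25 µM does not. Differences in isolation, culture conditions, dose or scoring might explain this, but none has been shown to.

A few cells still look fresh in BDM, so score random, wide fields. Calculate spindle percentage as 100 × elongated cells / all cells, including rounded ones. Also measure length along each cell's midline, and count cells per field to catch detachment.

Plate cells on laminin in M1018 (10.7 g/L) with 4 mM sodium bicarbonate, 10 mM HEPES, 1× penicillin-streptomycin-glutamine, 10% fetal bovine serum and 20 µM (S)-nitro-blebbistatin. After four hours at 37°C in 5% CO2, switch to serum-free medium with the same drug. Wash the drug out before functional measurements. Firing rate, diastolic potential, action potential amplitude and cAMP responses at 40 hours are similar to those of fresh cells. Cells cultured in the nitro form also work for FRET imaging after washout. It reportedly causes less autofluorescence than ordinary blebbistatin in ventricular myocytes, although this is not established in sinoatrial cells.

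The nitro form preserves shape in cells from failing mouse hearts too. Its advantage is not established in other media, beyond 40 hours, or in other species' sinoatrial cells.

Check your own cells by splitting three isolations among no drug, BDM and (S)-nitro-blebbistatin, scoring at 0 and 40 hours.

- If (S)-nitro-blebbistatin preserves cells best, use it.
- If BDM preserves them well and is no worse, keep it and confirm function.
- If everything declines, examine your isolation, medium and doses.
- If you cannot compare, use 20 µM (S)-nitro-blebbistatin.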